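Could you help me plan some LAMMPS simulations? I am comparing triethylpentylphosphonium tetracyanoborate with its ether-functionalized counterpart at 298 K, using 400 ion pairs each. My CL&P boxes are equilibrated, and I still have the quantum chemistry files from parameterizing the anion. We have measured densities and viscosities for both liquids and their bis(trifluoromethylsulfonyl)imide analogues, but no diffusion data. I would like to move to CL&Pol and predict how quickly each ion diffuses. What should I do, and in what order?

The decision that matters most is the source of your tetracyanoborate charges. Use atomic dipole moment corrected Hirshfeld (ADCH) values. Conventional CHELPG values can behave well in CL&P, then produce anion clusters in CL&Pol, with both ions diffusing around four to seven times too slowly. The cause is unsettled, although induced dipoles may magnify fitting errors on the buried boron and carbons.

1. Export the optimized anion's wavefunction and request ADCH analysis in Multiwfn. Take the corrected charges, since the plain Hirshfeld values omit the atomic dipoles.
2. Average the four carbons and the four nitrogens, and make q_B + 4q_C + 4q_N exactly −1. Do not scale the charges.
3. Edit the topology, then add Drude particles. Confirm that every core plus its Drude carries that atom's ADCH value.
4. Apply Lennard-Jones well-depth scaling between cations and anions alone, and read the resulting pair coefficients. If cation–cation and anion–anion terms are also reduced, expect an underdense liquid that diffuses some ten to twenty times too quickly.
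5. Equilibrate and overlay the anion–anion radial distribution functions from both models. Look for close contacts that grow with polarization.
6. Compare densities with yours, and obtain each diffusion coefficient as one sixth of the long-time slope of mean squared displacement.
7. Lacking measured diffusion, simulate the bis(trifluoromethylsulfonyl)imide analogues with their existing charges. The less viscous liquid should generally diffuse faster. Getting the alkyl and ether cations in the right order is insufficient, because that trend can survive faulty anion charges.
8. If you see clustering and sluggish motion, rerun with only the anion charges changed. If you see low density and rapid motion, revisit step 4 first.

This advice rests on limited experience with phosphonium tetracyanoborates at 298 K, so finish the checks before production. It does not justify switching every anion to ADCH.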